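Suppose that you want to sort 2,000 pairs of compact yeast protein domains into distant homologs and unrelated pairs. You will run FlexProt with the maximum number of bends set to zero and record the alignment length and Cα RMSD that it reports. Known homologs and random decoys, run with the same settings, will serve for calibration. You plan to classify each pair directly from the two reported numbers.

**Question 1. When is the RMSD from a flexible aligner a poor basis for calling homologs?**

It is a poor basis when it is measured after the fragments have been moved separately. In Matt and FlexProt comparisons of distantly related domains, that freedom greatly improves the fit of decoys as well as relatives. The resulting RMSD distinguishes the two groups less well than a rigid RMSD over the same residues, even with FlexProt held to four bends. For such runs, you would keep the residue matches, drop the fragment movements, and superpose the original coordinates once.

**Question 2. Do the yeast pairs need that recalculation?**

No. With zero bends allowed, FlexProt places each domain with a single rotation and translation. The RMSD it reports therefore already comes from one rigid superposition of unaltered structures, and there are no separate fragment movements to undo. The reported length and RMSD are the right inputs as they stand.

**Question 3. How do you turn those numbers into a classification?**

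1. Set aside some whole superfamilies from the calibration data for testing.
2. For every remaining calibration pair, take the reported RMSD and the number of matched residues, N.
3. Calculate RMSD − mN over a range of positive values of m. Lower scores favor homology, and the length term gives credit for a fit that extends over more residues.
4. For each m, find the lowest threshold that accepts at least 90% of the known homologs.
5. Keep the combination of m and threshold that rejects the most random decoys.
6. With both values fixed, test the rule on the reserved superfamilies and realistic decoys, including sequence-similar ones. Look through any missed homologs for hinged proteins.
7. Score the 2,000 yeast pairs straight from FlexProt's output, as planned, and call those at or below the threshold likely homologs.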